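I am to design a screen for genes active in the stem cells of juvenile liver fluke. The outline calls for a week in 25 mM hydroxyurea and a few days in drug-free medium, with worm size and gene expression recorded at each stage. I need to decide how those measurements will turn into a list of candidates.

A rushed analysis would label the growing worms "recovered" and discard every gene that failed to come back, possibly losing the very genes I want. In Italian-strain juveniles cultured with chicken serum and labelled with 500 µM EdU, growth picks up within three days of washout but labelled nuclei stay rare. I can't say what other strains or longer waits would give.

Nor can I simply insist that genes stay low. The cells might be dead, but they might be arrested and still carrying their transcripts.

Any drug-based filter therefore needs a check in my own worms: a 24-hour EdU pulse plus *nanos* and *ago-2* measurements at the end of dosing and three and seven days later, alongside untreated worms of matching age. A rebound rule is justified only when labelling and markers both come back.

Meanwhile, comparing cultures with and without 50% chicken serum is a usable start, though it could overlook some genes. Because serum drives growth in general, hits must co-localise in situ with a 24-hour pulse. I will begin there and leave rebound out of my criteria.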